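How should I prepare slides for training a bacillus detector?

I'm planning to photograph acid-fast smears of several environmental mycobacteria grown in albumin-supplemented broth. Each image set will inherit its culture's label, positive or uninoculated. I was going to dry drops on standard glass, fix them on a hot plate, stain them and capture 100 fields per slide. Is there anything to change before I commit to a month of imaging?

Yes, add UV-C after the hot plate. Broth smears fixed only by heating show too few bacilli, and often none, so your detector would be trained on empty images labelled positive. More photographs of those slides would just multiply the bad labels.

Put the heated slides in a crosslinker, face up and lids off, and try 10 minutes at roughly 3.5 mW/cm². With a safety cabinet's germicidal lamp, try 4 hours or longer. Then stain normally. Expect considerably more rods, and check that for each species by comparing your 100 fields with those from a twin slide kept under paper.

The light changes the albumin in your medium into a layer that staining doesn't remove. Is that layer what keeps the rods on the glass? I'd bet that it is, ahead of any direct effect on the cells.

The layer also looks hazy and can collect debris, which a classifier could learn as a shortcut if only the positives had it. Settle the exposure first, then give positive and uninoculated slides exactly the same heat and UV-C treatment.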